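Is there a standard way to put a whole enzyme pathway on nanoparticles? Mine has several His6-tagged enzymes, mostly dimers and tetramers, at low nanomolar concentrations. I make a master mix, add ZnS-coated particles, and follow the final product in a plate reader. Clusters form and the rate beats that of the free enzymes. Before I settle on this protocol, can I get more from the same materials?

Probably, if you drop the master mix. Multimers bridge particles almost as soon as they meet them, and the tight binding likely preserves whichever neighbors they first acquire. Expect the highest flux from first-to-last addition, less from premixing, and the lowest from last-to-first.

Pipette enzyme 1 into buffered particles, mix gently, and leave it for 10 minutes. Continue down the pathway the same way.

For N enzymes, also make a version that goes 1/N of the particles, enzyme 1, another 1/N, enzyme 2, and so forth, spacing all additions by 10 minutes. That offers an extra boost on quantum dots, though it isn't established on nanoplatelets.

The evidence for the ranking is narrow and experience elsewhere is mixed, so check it on one plate. Include both versions, your current recipe and wells without particles, all in triplicate with equal enzyme levels and the same final incubation. Add substrate and cofactors last, and switch off the reader's shaking. Take the fastest forward into a particle titration, which can also make a large difference.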